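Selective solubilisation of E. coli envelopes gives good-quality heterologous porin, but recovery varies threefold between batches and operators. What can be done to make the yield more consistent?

The likeliest cause is a varying ratio of detergent to membrane, so fix that first. Pellets differ in size, and a fixed volume of detergent can strip porin from a small one during the selective wash yet under-extract a large one. Measure envelope protein by BCA assay and adjust to a set concentration, say 5 mg/mL, before adding detergent. Keep your present detergents, since the quality is good, and specify volume, time and temperature, for example 30 minutes at 22 °C for the wash. Keep magnesium and EDTA constant too, because they strongly affect outer membrane solubility.

Next comes handling, especially if yield follows the operator. Lumps extract poorly, so Dounce each pellet with a set number of strokes until smooth. Standardise lysis pressure, passes and the clearing spin, since outer membrane fragments can be lost in a hard or prolonged one. About 5,000 g for 10 minutes is a reasonable start.

The cultures may also contain different amounts of properly assembled porin. Use fresh transformants and fix the induction density, temperature, flask filling and harvest time. Gentler induction at 20 to 25 °C often helps when export is overloaded.

To tell these apart, have two operators process duplicate aliquots of one cell paste. Run equivalent proportions of lysate, clearing pellet, envelopes, selective wash, extract and final pellet on a gel, alongside whole cells from good and poor batches. Porin in the wash means that step is too harsh, porin in the final pellet suggests under-extraction or aggregation, and porin in the clearing pellet points to poor lysis, excessive spinning or inclusion bodies. If all aliquots agree, look to the cultures.

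Extracting the final pellet a second time and pooling often evens out recovery. If porin stays in that pellet and your wash uses sarkosyl, extract some untreated envelopes alongside before blaming misfolding, since sarkosyl may itself make some heterologous porins harder to dissolve. If that recovers more, or the selective wash remains temperamental, omit the wash and let chromatography remove the inner membrane proteins, by affinity if tagged or ion exchange otherwise. Record yield per gram of cells so that growth differences don't confuse the comparison.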